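Within a couple of hundred bases of a gene's start, a bound regulatory protein can escape detection by antibody pull-down. Possibly the machinery gathered there blocks it. What strikes me is that another survey built on that principle mostly leaves the same holes.

I also read that conventional optical scans of the eye can show a false gap where collagen shifts light into a polarization the instrument cannot register. Viewing another plane preserves the illusion. Both fields can look twice without getting a second opinion.

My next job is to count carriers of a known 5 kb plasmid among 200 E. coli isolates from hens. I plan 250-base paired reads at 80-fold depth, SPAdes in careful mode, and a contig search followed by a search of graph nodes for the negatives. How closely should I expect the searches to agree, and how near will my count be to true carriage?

My second look depends on the same processing as my first, so I expect close agreement whether or not they are right. Opening the graph is like changing the viewing plane after the light has been missed. Any shared omissions will push my count down, as with the binding sites.

The analogies cannot tell me the size. It is a fact about SPAdes on E. coli that whole plasmids, perhaps a few percent, go missing from both contigs and graph, including some that the reads suffice to rebuild. My particular plasmid could fare very differently.

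I will therefore call no isolate negative without its reads. I'll map them, trimmed, to the plasmid plus that isolate's assembly, setting breadth and relative depth cutoffs from confirmed carriers and negatives. Hidden carriers should be covered almost end to end. I'll rerun those through plasmidSPAdes, and take borderline cases to PCR on the original extract.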